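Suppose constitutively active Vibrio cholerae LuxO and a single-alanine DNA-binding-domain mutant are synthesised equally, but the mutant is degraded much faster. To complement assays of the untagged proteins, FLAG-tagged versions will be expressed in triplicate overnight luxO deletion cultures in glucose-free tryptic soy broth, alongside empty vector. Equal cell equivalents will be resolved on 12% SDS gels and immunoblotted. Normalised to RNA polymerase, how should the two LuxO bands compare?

An immunoblot reports accumulated protein, which reflects synthesis balanced against degradation and dilution by growth. With equal synthesis, faster degradation lowers abundance. Rapid growth could conceal the difference if both half-lives greatly exceeded the doubling time, but dilution becomes negligible as overnight cultures enter stationary phase, so a large difference in turnover should show clearly.

The tag could also alter turnover, particularly if placed at the C terminus near the DNA-binding domain. To erase the difference, however, it would have to remove most of the mutant's excess degradation. That is conceivable when a protease recognises the free terminus, but an internal substitution more probably acts by loosening the fold, which a short FLAG peptide is unlikely to repair. RNA polymerase is a reasonable reference, since its abundance should be similar in cultures harvested at the same stage.

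The mutant should therefore give a substantially weaker normalised band than the constitutively active parent, possibly falling below detection. Both should migrate at roughly 50 kDa, well resolved on a 12% gel, and the empty-vector lane should show the polymerase signal without a corresponding FLAG band.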